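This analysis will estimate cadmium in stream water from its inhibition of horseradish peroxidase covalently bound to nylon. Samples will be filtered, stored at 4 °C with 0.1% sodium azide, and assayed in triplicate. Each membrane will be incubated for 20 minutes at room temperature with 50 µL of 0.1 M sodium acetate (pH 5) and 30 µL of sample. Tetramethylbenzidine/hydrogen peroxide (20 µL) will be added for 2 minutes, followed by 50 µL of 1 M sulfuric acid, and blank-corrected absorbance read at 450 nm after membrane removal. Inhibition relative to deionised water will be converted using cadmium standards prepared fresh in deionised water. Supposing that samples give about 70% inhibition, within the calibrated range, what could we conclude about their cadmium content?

Converting inhibition to cadmium requires samples and standards to be alike in everything else that affects peroxidase. Here the samples contain both stream solutes and a preservative that the standards and reference water lack.

Chloride could reduce activity at around 100 mM in acidic buffer. Fresh streams typically contain roughly 0.1–2 mM, however, and the assay dilutes this nearly threefold into much stronger acetate. Unless the stream is brackish or heavily affected by road salt, chloride cannot plausibly explain 70% inhibition.

Azide is much more serious. A 0.1% solution is about 15 mM, giving 5.8 mM during incubation and 4.6 mM after substrate addition. Azide inhibits horseradish peroxidase by binding the haem, which is favoured at acidic pH, and also inactivates it during turnover with peroxide. Millimolar concentrations at pH 5 are ample for strong inhibition, and no wash removes it before the colour reaction. Blank subtraction corrects background absorbance and cannot restore lost activity, while the azide-free reference means that all of this loss is assigned to cadmium. Falling within the calibrated range offers no protection.

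The 70% inhibition would therefore support no conclusion about cadmium content. It most likely reflects azide and could occur with no cadmium present. Deionised water containing 0.1% azide, processed identically, would demonstrate this. Adding azide to the standards would probably leave too little activity for a good calibration, so samples should be recollected without it, assayed promptly with cadmium spike recoveries, and confirmed by ICP-MS. The existing samples should be acidified only with fume extraction, because they release hydrazoic acid.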